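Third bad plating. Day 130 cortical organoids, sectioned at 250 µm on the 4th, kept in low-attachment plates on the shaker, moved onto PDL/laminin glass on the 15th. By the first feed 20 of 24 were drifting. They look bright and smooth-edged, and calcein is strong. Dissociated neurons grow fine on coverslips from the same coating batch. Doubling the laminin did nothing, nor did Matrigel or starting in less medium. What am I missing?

My best bet is the eleven days on the shaker. Slices kept floating for even a few days can stay healthy yet fail to stick to coated glass. The cut face may heal into a less adhesive surface, which would fit your smooth edges, though that mechanism is unproven. Your dissociated neurons and the Matrigel attempt largely clear the coating.

Keep the next organoids whole until plating day, and give the slices only 1 to 3 hours of recovery in the incubator. Don't cut early to avoid necrosis, since the dead core tends to drop out and leave a viable ring that attaches and sprouts.

Lay each slice flat, draw off medium until a thin film holds it down, and leave it for 1 to 2 hours in a humidified incubator without letting it dry. Gently add just enough medium to cover it, leave it untouched for two to three days, then do half changes down the wall.

Your drifting slices may be salvageable. Recut half with a fresh blade and plate them cut face down beside uncut ones. Recutting may not work, so include same-day slices from an intact organoid as the real test.

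If even fresh slices won't stick and you embed in agarose, look for a remaining collar, which can hold tissue off the glass, and tease it away. If slices stick but lift at feeding, anchor them with 10 to 20 µl of undiluted Matrigel on top, gelled for 20 to 30 minutes at 37 °C, or use a slice harp.

The fallback is a 0.4 µm membrane insert at the air-liquid interface, which also keeps slices flat if you need a long recovery.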